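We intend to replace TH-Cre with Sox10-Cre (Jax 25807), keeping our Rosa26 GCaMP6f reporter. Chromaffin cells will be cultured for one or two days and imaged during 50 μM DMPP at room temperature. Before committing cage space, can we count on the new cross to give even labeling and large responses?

Yes, this fix is established for these cultures.

1. Make the switch. Sox10-Cre labels essentially every chromaffin cell and consistently gives peaks near fifteen times baseline. TH-Cre labels patchily, and its faintest cells yield seven- to eightfold smaller ratios with ordinary kinetics.
2. Keep older dim cells in a separate group. Why they are dim is unsettled, so measure their indicator level by ionomycin and high-calcium saturation before claiming smaller calcium responses.
3. Analyze the new cultures with standard F/F0. The benefit does not depend on explaining the old cells, so set up the breeding now.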